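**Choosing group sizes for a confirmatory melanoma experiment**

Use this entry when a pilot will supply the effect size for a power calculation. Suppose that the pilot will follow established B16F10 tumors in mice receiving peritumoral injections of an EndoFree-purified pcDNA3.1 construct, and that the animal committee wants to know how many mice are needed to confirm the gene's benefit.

Pilot growth curves reflect both the gene and the preparation carrying it. Empty EndoFree pcDNA3.1 slows these tumors even below 0.1 EU/ml endotoxin.

1. Include identically prepared empty vector, because the gap from saline overstates the gene's benefit and suggests too few mice.
2. If that control slows growth, repurify every plasmid with Triton X-114 before blaming CpG motifs, and repeat the pilot. Extracted vector has minimal activity.
3. Calculate group sizes from the difference between construct and empty vector, since an effect half as large needs about four times the animals.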